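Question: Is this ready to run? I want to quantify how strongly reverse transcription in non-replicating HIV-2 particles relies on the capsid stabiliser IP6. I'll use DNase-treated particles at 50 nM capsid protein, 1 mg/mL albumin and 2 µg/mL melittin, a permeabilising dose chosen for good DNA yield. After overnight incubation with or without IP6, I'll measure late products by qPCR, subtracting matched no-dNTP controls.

Best answer: Most people would ask about plasmid carryover, but your no-dNTP controls cover that.

My concern is that you picked the conditions by how much product they give, and now want that product to report on one particular contributor. Wherever something else can do the contributor's job, output survives its absence and you underrate it. People making phosphoproteins in certain engineered bacteria get caught this way: when phosphoserine insertion fails, ordinary amino acids go in instead, and the yield still looks excellent.

In your tubes, the backup could be envelope that is leaky enough for nucleotides yet intact enough to protect the core. You might then conclude that HIV-2 barely needs IP6.

That is only a suspicion for HIV-2. With HIV-1 at your input, though, melittin below roughly 2.5 µg/mL can allow late DNA without added IP6, on limited evidence and with the mechanism unconfirmed. Good synthesis therefore doesn't establish that you have enough melittin.

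Run one pilot first, centred on 10 µg/mL and covering 1, 2.5, 5, 10 and 20. At every dose, divide late copies with 40 µM IP6 by copies without it, treating the ratio as a lower bound if the denominator is at background. Use a dose where that ratio has climbed to a plateau and the IP6 reaction still yields well.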